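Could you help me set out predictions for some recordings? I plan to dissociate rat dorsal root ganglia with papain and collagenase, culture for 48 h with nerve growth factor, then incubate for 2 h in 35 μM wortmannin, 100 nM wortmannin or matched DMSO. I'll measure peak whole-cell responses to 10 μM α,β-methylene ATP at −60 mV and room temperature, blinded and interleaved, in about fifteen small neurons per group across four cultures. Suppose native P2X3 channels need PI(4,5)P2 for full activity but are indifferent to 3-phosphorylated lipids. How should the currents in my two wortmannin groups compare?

Your two concentrations separate two targets. At 100 nM, wortmannin inhibits PI 3-kinase while largely sparing the PI 4-kinases. At 35 μM it also blocks the type III PI 4-kinases that supply the precursor of PI(4,5)P2. Because that lipid turns over within minutes, two hours without normal resynthesis should lower its level in the plasma membrane. On your assumption, only the high dose removes something P2X3 needs.

Could such a long, strong treatment instead shrink the currents by making cells internalise their surface? A substantial fall by that route would require a comparable fraction of the membrane to disappear. Endocytosis itself relies heavily on PI(4,5)P2, and wortmannin also inhibits bulk uptake by macropinocytosis, so wholesale internalisation is unlikely. The capacitance you read in every whole-cell recording measures surface area anyway, and expressing peaks as pA/pF takes it into account.

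You should therefore see clearly smaller fast, desensitising responses to α,β-methylene ATP after 35 μM wortmannin than after 100 nM. They will probably be reduced rather than abolished, while the 100 nM group should look like the DMSO controls.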